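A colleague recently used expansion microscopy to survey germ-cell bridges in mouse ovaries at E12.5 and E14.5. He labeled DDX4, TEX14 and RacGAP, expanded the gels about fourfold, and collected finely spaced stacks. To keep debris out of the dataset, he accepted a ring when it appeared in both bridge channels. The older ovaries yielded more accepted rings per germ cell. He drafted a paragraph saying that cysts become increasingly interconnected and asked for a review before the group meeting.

The images are suitable, but the acceptance rule undermines the conclusion. TEX14-positive bridges are a subset of RacGAP-positive ones, so insisting on both amounts to counting TEX14. That protein is recruited gradually. Expect it on approximately half of bridges at E12.5 and on most, around 90%, at E14.5. The rule thus throws away about half of the early bridges and few of the late ones. Expansion improves resolution, but it cannot reveal protein that has yet to arrive.

He can rescore the stacks he already has.

1. Confirm that the z-spacing corresponds to 0.5 µm or less in unexpanded tissue.
2. Hide TEX14 and log all RacGAP rings, including those seen edge-on as bars, that connect two DDX4-positive cells. Call the total B.
3. Reject debris, remnants and ordinary midbodies by their position in three dimensions, using membrane labeling where available.
4. Restore TEX14 and classify each logged bridge as unlabeled, partly labeled or fully labeled. Add the last two classes to get T. Patches along the inner layer count as positive.
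5. Count the germ cells, N, within the same boundaries.
6. Give each ovary three values: B/N for bridge abundance, 2B/N for connections per cell and T/B for maturation.
7. Look for TEX14-positive bridges lacking RacGAP. More than a few would indicate a staining problem.

His original figure was T/N, which equals (B/N) × (T/B). The new scoring will show which factor rose, and he should keep the claim about interconnection only if B/N did.

The rough percentages above are thinly documented and may shift with antibodies or staging, so his own T/B values take precedence. He should also acknowledge that staining does not establish whether a RacGAP-only ring is open or will persist, and leave cyst size to lineage labeling.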